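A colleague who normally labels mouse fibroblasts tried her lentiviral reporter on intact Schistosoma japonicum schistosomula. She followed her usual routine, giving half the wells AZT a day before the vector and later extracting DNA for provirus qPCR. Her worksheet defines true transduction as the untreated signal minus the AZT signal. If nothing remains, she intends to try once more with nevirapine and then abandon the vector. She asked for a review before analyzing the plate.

The subtraction could erase a real success. It assumes that AZT works inside the larvae, yet in intact S. mansoni schistosomula, antiretrovirals can leave the provirus signal at about the untreated level despite sequence evidence of integration. Nevirapine is no dependable rescue, since it can fail there too, although it needs no activation. The evidence is limited and may not extend to S. japonicum, so she must test drug sensitivity in her species before relying on it.

She should first establish transduction independently. One group should receive active, DNase-treated vector, and another the same dose held at 65°C for two hours. In the heated group, early and late vector cDNA should be near background at 24–48 hours, and provirus should be clearly lower. She should then sequence junctions, counting separately those where the long terminal repeat's final CA directly joins host DNA.

If both checks pass, an unchanged AZT signal is no reason to abandon the vector. Her fibroblasts can show whether the drug and vector stocks work, though not whether the drug acts inside worms.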